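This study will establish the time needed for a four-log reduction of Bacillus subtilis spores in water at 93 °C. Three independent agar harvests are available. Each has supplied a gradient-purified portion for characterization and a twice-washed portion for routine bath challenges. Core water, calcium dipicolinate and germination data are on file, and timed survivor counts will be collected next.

The hold will be derived from the twice-washed portions. Lightly cleaned spores, especially from agar, resist wet heat better than purified ones even when the recorded properties agree, so purified portions would probably give too short a time. Their data will be neither pooled in nor rescaled.

For each harvest, we will plot log surviving fraction against time and read the crossing at −4 without extrapolating. The longest time, plus heating lag and a batch allowance, will be verified with twice-washed spores at the bath's coldest point.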